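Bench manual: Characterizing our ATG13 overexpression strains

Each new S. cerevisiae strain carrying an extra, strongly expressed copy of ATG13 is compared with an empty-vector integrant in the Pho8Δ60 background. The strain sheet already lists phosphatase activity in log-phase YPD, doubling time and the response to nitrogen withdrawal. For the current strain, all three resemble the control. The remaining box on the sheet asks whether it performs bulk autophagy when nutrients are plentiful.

Enter "undetermined" until the strain has been tested with division halted. Growing cells hold an excess signal of roughly flux × doubling time / ln 2, which is only a couple of hours of output in YPD. Real induction can thus be lost against background, however well the doubling times agree. The nitrogen withdrawal test misses the problem because it also stops growth.

1. Grow at least three cultures of each strain overnight at 30 °C without leaving log phase, so that nutrients never become limiting. Include synthetic medium, in which this test is best supported.
2. Adjust to OD600 0.3, withdraw a baseline sample and split in three, so each culture supplies its own controls.
3. **Mix nine volumes of the first portion with one of freshly made 2 M hydroxyurea in matching medium.** The resulting 200 mM holds cells in S phase, letting activated enzyme build up. Never use rapamycin, which would induce both strains.
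4. Add medium alone to the second portion and dilute as needed to maintain a dividing reference. Remove nitrogen from the third for four hours to check the reporter.
5. Take 15–20 OD units from the first two portions after four and eight hours. Read OD regularly to establish that the drug is slowing growth.
6. Compare the arrested strains per milligram of protein. Mounting activity over an unchanged empty-vector control indicates induction. If that control rises, drug stress prevents a clean interpretation.
7. Blot for Sch9 phosphorylated at Thr737, with a starved lane, to confirm that TORC1 is still working.
8. Show that the signal depends on Atg17 and not Atg19, as expected for bulk uptake. Atg11 cannot settle this, because it also assists bulk autophagy in fed cells.
9. Examine untreated pep4Δ derivatives by electron microscopy. Autophagic bodies in the test strain demonstrate induction without hydroxyurea.

Keep these checks, because the procedure derives from a single hyperactive Atg13 allele and dilution was not measured directly. Cells can gain mass during arrest, so the readings are not absolute fluxes. If activity stays flat, enter "no induction detected after arrest".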